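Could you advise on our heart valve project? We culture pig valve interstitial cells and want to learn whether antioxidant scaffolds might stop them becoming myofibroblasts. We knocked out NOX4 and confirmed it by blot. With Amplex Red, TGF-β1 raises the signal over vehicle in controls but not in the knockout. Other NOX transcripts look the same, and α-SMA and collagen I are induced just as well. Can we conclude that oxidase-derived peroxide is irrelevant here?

Compare absolute peroxide production between genotypes before concluding anything. A NOX4 knockout can stop responding to TGF-β while producing more H₂O₂ at rest. NOX1 can sustain that output with unchanged expression as the shared subunit p22phox rises, so your checks could all pass in cells with plenty of peroxide.

1. Assay both genotypes with vehicle or 2 ng/mL TGF-β1 for 24 hours. Use a standard curve to calculate H₂O₂/(mg protein × hours of collection).
2. Plot the four rates without dividing by vehicle. This matters most. Low knockout values support depletion, while high, flat ones suggest a second source.
3. Profile the remaining NOX and DUOX isoforms, CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners, confirming changes by blot. Any detectable isoform stays a candidate.
4. Give the knockout diphenyleneiodonium, starting near 2.5 µM. Read peroxide at 24 hours and markers at 48. Losing both suggests another oxidase, but the drug hits other flavoproteins, so check viability and confirm genetically.
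5. Silence the candidate with siRNA in the knockout, and require both peroxide and marker induction to fall. Go transient first, as stable double knockouts may be hard to recover.
6. Repeat with single and combined knockdowns in unedited cells and a second line. If only the combination blocks activation, the overlap is not just an adaptation to editing.

Report redundancy if these agree. Until then, say that NOX4 loss alone was insufficient, and consider independence only if activation persists with output demonstrably suppressed.

The evidence comes from liver stellate cells, is thin for the raised baseline, and varies between labs. In several other fibroblast types, losing NOX4 alone impairs activation, so your valve cells need their own test. Whether p22phox causes the extra activity is unproven, and you could check by lowering it to control levels.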